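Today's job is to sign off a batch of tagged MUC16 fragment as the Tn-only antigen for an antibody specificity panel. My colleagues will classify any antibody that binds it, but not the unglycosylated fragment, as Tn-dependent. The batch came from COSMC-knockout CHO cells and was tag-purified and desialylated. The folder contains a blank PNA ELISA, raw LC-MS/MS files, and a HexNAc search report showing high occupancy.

The disrupted gene is COSMC, which encodes the chaperone, so these cells still have the synthase gene C1GALT1. A little core 1 could remain below the ELISA's detection limit. The report cannot reassure me, because it only looked for HexNAc. If core 1 is there, an antibody binding it could be wrongly classified as Tn-dependent.

Before signing, I will rerun the files with both HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) variable on serine and threonine, permitting mixed peptides and full occupancy. For each new hit, I want a precursor 162.0528 Da heavier than its all-Tn counterpart and an oxonium ion at m/z 366.140. Intensities will give me only a rough proportion, since glycoforms ionize differently.

Some labs see this residue and others do not, so whoever releases a batch needs to check its spectra. If ours shows none, I will write "core 1 not detected by MS." If the panel requires its absence, I will request antigen from a C1GALT1 knockout and verify that too.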